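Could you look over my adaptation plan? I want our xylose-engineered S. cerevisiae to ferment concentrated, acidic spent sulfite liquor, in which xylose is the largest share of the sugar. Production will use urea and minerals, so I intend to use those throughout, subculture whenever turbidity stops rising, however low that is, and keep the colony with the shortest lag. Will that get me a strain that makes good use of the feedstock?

You could well get a tolerant strain that eats the hexoses and acetate and leaves nearly all the xylose, and enriching its medium later won't rescue it. My own view is that such lean cultures give out before xylose use can earn them any advantage. I would proceed as follows.

1. Set up several independent lines with 10 g/L yeast extract, and let each reach an OD600 of roughly 20 or more before subculturing. These are the changes that matter most, so make both.
2. Move from 10–20% liquor toward 90%, advancing when lag and yield cease to improve. Add 20 g/L xylose below 30% liquor, and 10 g/L from there to 50%.
3. Grow isolates from all lines in 80% liquor with urea and minerals, since only some lines cope without the extract. Weigh final density along with lag, and expect good xylose users to start more slowly here.
4. Assay the finalists' xylose uptake in liquor with your production supplement and pH. Clean xylose medium would pass the failures too.

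Choose your strain on that last assay.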